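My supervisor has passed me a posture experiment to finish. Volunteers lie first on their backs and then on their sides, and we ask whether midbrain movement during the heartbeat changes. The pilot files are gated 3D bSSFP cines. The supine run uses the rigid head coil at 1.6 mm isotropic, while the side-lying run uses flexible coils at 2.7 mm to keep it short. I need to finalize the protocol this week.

Posture and voxel size change together here, and I must separate them. My first instinct was that bigger voxels would dampen motion, making any side-lying increase conservative. That is unsafe with phase-based optical flow. It deduces displacement from intensity, and above approximately 1.8 mm it can return too much, perhaps by mistaking fluid brightness changes in boundary voxels for tissue shifts. Equal matrices and physical smoothing do not protect me.

I will therefore acquire both positions at 1.6 mm, using the flexible coils for both, and accept the longer run.

After padding to one matrix, I will take steerable pyramid amplitudes A and phases φ, retain four cardiac harmonics starting at the fundamental, and minimize Σ W·A²(∇φ·u − Δφ)² for displacement u. The Gaussian W starts at σ = 6 mm and stays identical between positions. I will log heart rate too.

The evidence is too thin to justify rescaling the pilots. They stay separate unless repeated supine scans of one volunteer at both resolutions agree within ordinary rescan scatter.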